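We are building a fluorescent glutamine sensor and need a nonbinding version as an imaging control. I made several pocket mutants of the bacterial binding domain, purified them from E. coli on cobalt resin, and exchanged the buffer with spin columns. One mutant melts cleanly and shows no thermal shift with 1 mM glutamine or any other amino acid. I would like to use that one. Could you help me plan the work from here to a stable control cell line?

Hold off on the cell line, because you have not yet shown that this mutant fails to bind. A variant that still grips glutamine could have collected it in E. coli and kept it through your spin column. Protein in that state can give a flat result at millimolar ligand, whatever equilibrium calculations predict, and then shift by something like 10 °C after stripping. Your control could turn out to be a working sensor.

1. Put the mutant and its parent through four successive, well-stirred dialyses in separate vessels. A single round allows too much rebinding.
2. Repeat your amino acid panel at 1–2 mM with 20–40 µM protein. The parent should respond.
3. If the mutant stays silent, unfold both in 6 M guanidine hydrochloride, refold through two dialyses, filter, check for cooperative melts and retest.
4. Compare them by titration calorimetry. Start cloning if the parent binds and the folded mutant remains negative in both assays.

Evidence for this masking comes from a handful of proteins. Mass spectrometry can check your original preparation for glutamine.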